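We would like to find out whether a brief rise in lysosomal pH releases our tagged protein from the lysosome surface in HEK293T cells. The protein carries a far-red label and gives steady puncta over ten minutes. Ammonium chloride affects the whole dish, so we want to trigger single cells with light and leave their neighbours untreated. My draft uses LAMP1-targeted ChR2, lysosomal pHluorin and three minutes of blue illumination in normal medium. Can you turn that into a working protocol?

The draft would probably lower the pH you want to raise. In normal medium, the lysosome's own proton pump, V-ATPase, is active, and under those conditions opening ChR2 acidifies the lumen over roughly 70–150 seconds. The proton leak wins only after the pump is inhibited, for example with bafilomycin A1. Imaging pHluorin would also activate ChR2 during your baseline. Replacing it with the yellow-light chloride pump NpHR3.0 addresses both problems.

1. Transfect lysosome-targeted NpHR3.0 tagged with mCherry, together with lysosomal pHluorin and your labelled protein. Keep light exposure low while finding cells, since mCherry excitation can also drive the opsin.
2. Set up a parallel dish with lysosomal mCherry in place of the opsin, and give it exactly the same illumination.
3. Collect baseline frames, keeping the 488 nm imaging light dim. Check that your far-red imaging does not itself shift the pHluorin signal.
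4. Illuminate the chosen cell at 594 nm for three minutes while recording both the reporter and your protein.
5. Compute F/F0 as (lysosomal signal minus background) divided by the same quantity before stimulation. Look for a gradual increase across those minutes.
6. Settle on the weakest stimulation that clearly brightens pHluorin and leaves the parallel dish unchanged.
7. Once the rise is confirmed, quantify how much protein remains on lysosomes. Repeat with a nonconducting opsin and a plasma-membrane opsin to check that release needs ion flow at the lysosome.

Should the reporter move unexpectedly, run a diagnostic dish with bafilomycin, since a reversed response points to V-ATPase. The evidence behind this tool is limited, so your own pH trace matters. Keep recording after the light stops, because recovery time is not established, and give pH values only after calibration. Finally, describe any release as accompanying alkalinisation, as the opsin also changes chloride and voltage.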